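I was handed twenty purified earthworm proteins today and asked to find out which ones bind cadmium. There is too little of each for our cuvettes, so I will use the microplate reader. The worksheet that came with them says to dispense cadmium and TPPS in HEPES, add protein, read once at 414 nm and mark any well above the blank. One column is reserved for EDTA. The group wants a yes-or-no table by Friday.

A quick table could put real binders under "no." The worksheet assumes that dye stripped of cadmium always absorbs at 414 nm. But protein can bind that dye and drag its band toward 432 nm, where the cadmium complex sits. This is as true in a well as in a cuvette, and each of my proteins could hide a different share of the signal. Loading more would probably hide more. What I need is SDS in the wells to keep dye and protein apart.

First, I will take spectra from 400 to 450 nm of cadmium-free TPPS, alone and with each protein, both with and without 0.1% SDS. I will only go lower on detergent if the peak stays at 414 nm at my top protein load. I should also check that the shorter light path gives enough signal.

Next, I will make up the mix so that each well ends with 50 mM HEPES–NaOH at pH 8.0, 2 µM TPPS, 6 µM cadmium sulfate and 0.1% SDS, or whatever level my check supports. The SDS goes in after the 432 nm band appears, and I must avoid bubbles.

Then I will add each protein at about 0.05 mg/mL and scan, keeping volumes equal. To count as a hit, a well must be higher at 414 nm and lower at 432 nm than the protein-free wells. Lysozyme at 0.1 mg/mL will be my nonbinder.

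Finally, I will put EDTA into a duplicate well of every protein. The EDTA-only column cannot tell me whether released dye is visible with protein around. Any duplicate lacking the 414 nm peak makes that protein inconclusive.

My table will say "detected," "not detected" or "inconclusive." Evidence for the recipe is slim, SDS may disturb folding, and weak, slow or scarce sites could slip through. Hits and any negatives we care about will go for calorimetry without dye or detergent.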